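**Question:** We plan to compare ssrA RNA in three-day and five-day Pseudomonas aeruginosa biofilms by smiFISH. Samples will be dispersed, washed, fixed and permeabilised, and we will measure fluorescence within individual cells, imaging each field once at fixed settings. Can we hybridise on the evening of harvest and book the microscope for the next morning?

**Best answer:** Bleaching is the usual worry in intensity comparisons, but every field gets a single identical exposure.

A less obvious question is whether something bound to the target keeps probes off, making it seem scarce. Nanoparticle ligands can go largely unbound in this way, probably because the polymer coat buries them. In biofilms, transcripts attached to extracellular DNA are hidden until the fibres are partly digested with DNase I, and titrating that would lengthen your schedule.

However, that shielding requires RNA lying out on the fibres. You are measuring RNA inside permeabilised cells, which is the ordinary use of smiFISH, so you need no digestion. Hybridise overnight at 37°C with your normal controls, wash, and keep the morning booking.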